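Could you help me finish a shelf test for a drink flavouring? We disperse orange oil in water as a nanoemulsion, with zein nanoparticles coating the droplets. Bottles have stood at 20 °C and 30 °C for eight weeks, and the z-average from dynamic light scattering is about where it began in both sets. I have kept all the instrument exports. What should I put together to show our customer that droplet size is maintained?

You will need whole size distributions. Orange oil is slightly water-soluble and prone to ripening, which can widen the distribution while scarcely moving the z-average. That behaviour comes from a handful of copolymer-stabilised systems, so whether zein shares it needs checking.

Start with your exports. If polydispersity has clearly climbed, you already have evidence of broadening.

Next, make a new batch and arrange analytical centrifugation immediately and weekly at both temperatures, with replicates. It separates droplet sizes that light scattering lumps together. Reasonable opening settings are 1% v/v, 2 mm cells and 500 to 4000 rpm in steps. Turn creaming velocity v into diameter with d = √[18ηv/(Δρa)], entering the water phase's viscosity η, the density difference Δρ and the centrifugal acceleration a. Sizes based on the oil's density are suitable only for relative comparisons.

Show your customer overlaid volume-weighted cumulative curves, with means and standard deviations. Look hardest at width, particularly in the warmer bottles. Claim stability only if changes stay within replicate scatter and no coarse tail or second population develops.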